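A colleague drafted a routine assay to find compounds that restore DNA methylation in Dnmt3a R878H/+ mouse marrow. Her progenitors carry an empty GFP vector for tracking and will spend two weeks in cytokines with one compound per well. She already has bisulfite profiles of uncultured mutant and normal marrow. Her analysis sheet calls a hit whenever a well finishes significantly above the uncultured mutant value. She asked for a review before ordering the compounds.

A hit list made this way could be full of inactive compounds. R878H/+ cells keep some DNMT3A activity despite the dominant-negative allele, and they recover part of their missing methylation during two weeks of expansion with only an empty vector. The probable explanation is that culture maintains plentiful DNMT3A. Her sheet would award that gain to whichever compound was in the well.

The essential repair is to judge hits against vehicle-treated, empty-vector cells harvested on the same day.

She should begin by fixing the regions to be scored from her two uncultured profiles, with mutant mean M and normal mean W. A full-length vehicle pilot then gives the background correction, f = (pilot − M)/(W − M), and an expected control of C = M + f(W − M). Until then, 0.25 to 0.5 is a working guess for f, and she should design around the top of it.

Replication must be based on the distance from C. Suppose M were 30% and W were 70%. An f of 0.5 would put vehicle wells at 50%, leaving about 20 points for even an excellent compound. For a normal endpoint and unchanged variance, replicates increase by about 1/(1 − f)², here fourfold. Weaker compounds need more. Each final score should be (treated − C)/(W − C), using the observed vehicle value.

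She should also add wells overexpressing wild-type DNMT3A to show what full recovery looks like, and retest hits in Dnmt3a-null cells. Vehicle wells of that genotype should stay nearly flat, as should any compound that works through DNMT3A. A rise in those vehicle wells calls for checking coverage of the deleted exons, because undeleted cells can imitate recovery.

Evidence for the background gain comes from few replicates under one set of conditions. She should measure it with her own medium and solvent.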